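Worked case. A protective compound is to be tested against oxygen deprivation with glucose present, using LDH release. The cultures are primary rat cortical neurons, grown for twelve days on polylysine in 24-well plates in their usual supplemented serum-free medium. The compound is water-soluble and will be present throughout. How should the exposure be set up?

An exposure medium helps determine energy consumption, and one that makes active cells idle can shelter them from a shortage. Thus neuroblastoma cells deprived of serum can escape hypoxic injury, probably by spending less ATP on translation. Laboratories' findings differ, so such lines are best kept in 10% serum and checked with and without it.

That problem arises when serum-driven cells lose their stimulus. These cultures, however, are non-dividing primary neurons with no serum to lose, and such neurons can be injured by hypoxia in their normal medium.

Use that medium, with its usual supplements and no serum. Deoxygenate it, add compound or vehicle immediately before hypoxia, and compare blank-corrected LDH release with that of matched normoxic wells.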